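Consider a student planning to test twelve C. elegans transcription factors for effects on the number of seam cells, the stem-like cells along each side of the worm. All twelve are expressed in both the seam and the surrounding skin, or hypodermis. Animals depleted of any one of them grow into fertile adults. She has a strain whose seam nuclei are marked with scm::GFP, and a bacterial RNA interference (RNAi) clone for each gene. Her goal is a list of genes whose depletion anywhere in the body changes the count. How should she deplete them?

Most people would begin by feeding the RNAi bacteria, and here that is correct. Feeding acts across tissues, which becomes a problem when a phenotype must be assigned to one of them. That job calls for a locally expressed hairpin RNA. In C. elegans, a GFP hairpin under the hypodermis-only dpy-7syn1 promoter strongly silences hypodermal GFP without visibly dimming scm::GFP, although findings on spread vary between labs and such lines need both tissues checked. This student's list does not depend on location, and her animals survive to be scored. She should feed the clones alongside an empty-vector control and count nuclei.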